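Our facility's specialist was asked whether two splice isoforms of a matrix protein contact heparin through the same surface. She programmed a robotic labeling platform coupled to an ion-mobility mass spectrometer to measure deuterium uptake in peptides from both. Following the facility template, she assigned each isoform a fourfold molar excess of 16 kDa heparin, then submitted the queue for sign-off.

The template needs changing. Each long chain can load several proteins, and equimolar or excess heparin can blanket both isoforms with protection and cost peptides, concealing any difference. Ion mobility cannot undo what happens in the vial.

She should queue each isoform at five proteins per chain, at two per chain and alone, labeling manually if the robot cannot reach 30 seconds or less. She should then compare sites using the least heparin that gives reproducible local protection and good coverage. Reports on this approach disagree, so each isoform needs its own deuterated check.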